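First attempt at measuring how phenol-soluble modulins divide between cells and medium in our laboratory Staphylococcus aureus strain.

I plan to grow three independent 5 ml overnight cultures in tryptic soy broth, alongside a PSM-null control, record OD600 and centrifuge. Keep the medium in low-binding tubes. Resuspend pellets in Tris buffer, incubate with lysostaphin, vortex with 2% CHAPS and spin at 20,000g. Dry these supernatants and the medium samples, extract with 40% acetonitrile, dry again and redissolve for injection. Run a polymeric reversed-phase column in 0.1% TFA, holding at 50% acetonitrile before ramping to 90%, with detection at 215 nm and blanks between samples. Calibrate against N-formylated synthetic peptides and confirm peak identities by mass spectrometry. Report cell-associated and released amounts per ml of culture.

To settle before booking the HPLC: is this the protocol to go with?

The split you report depends on recovering peptide comparably from two very different materials. Released PSMs have a fairly short route to the column, and low-binding tubes limit their loss to plastic. Cell-associated PSMs must also survive a clearing spin, after which you keep only what is soluble.

That spin is my main concern. Lysostaphin opens the wall, but it does not dissolve everything the peptides cling to. PSMs are strongly amphipathic, bind membranes and cell surfaces, and in some cases assemble into amyloid-like aggregates. CHAPS is a mild detergent, and even at 2% it may leave much of this material with the debris. You would then discard part of the very pool you want to measure and conclude that the strain releases most of its PSMs. The null strain, synthetic standards and mass spectra could all look perfect despite that loss.

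Drying and extracting with 40% acetonitrile creates a second residue. That solvent is reasonable for amphipathic peptides, but dried broth and detergent-rich lysate may give them up to different extents, especially the more hydrophobic species. Standards injected directly would not reveal this difference.

The chromatography worries me less. The hold at 50% should wash away much of the broth background, and your standards will show whether any PSM elutes too early. Blanks cover carryover, while the null strain exposes unrelated peaks at 215 nm. Deformylated and oxidized forms may run separately, but mass spectrometry can recognize them.

I would make two changes before booking. First, extract the post-CHAPS pellet with 6 M guanidine hydrochloride until little more peptide emerges, desalt and analyse that extract, and add it to the cell-associated total. Second, carry synthetic PSMs spiked into null-strain cells and medium through the whole workup to measure handling losses, remembering that fresh spikes cannot prove native aggregates were dissolved. I am fairly confident the present protocol risks undercounting cell-associated PSMs, although I cannot predict by how much in your strain.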